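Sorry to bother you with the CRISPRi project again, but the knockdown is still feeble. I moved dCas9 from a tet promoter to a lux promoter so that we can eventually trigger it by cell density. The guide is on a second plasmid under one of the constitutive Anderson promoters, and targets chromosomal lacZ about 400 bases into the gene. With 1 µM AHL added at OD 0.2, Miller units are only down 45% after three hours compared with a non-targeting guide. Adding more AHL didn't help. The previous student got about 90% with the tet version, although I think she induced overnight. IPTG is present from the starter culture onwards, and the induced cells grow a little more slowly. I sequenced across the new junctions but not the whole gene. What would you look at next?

I'd look at timing first, because your CRISPRi may be working well. With IPTG present from the starter, the cells are already full of β-galactosidase, which is stable and disappears mainly by dilution. Even perfect repression needs over three doublings to give a 90% drop, and your cells must first make dCas9 while heading towards stationary phase. Overnight induction could easily explain the previous student's result.

Grow the starter without IPTG, dilute to about OD 0.01 with 1 µM AHL, and add 1 mM IPTG after two hours. Assay 45 to 60 minutes later, so that you measure only new enzyme. Include the non-targeting guide, a no-AHL culture and, ideally, the tet version with your guide.

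If only the tet version works, sequence the whole lux plasmid, since dCas9 or luxR could carry a mutation, and check induction with a Plux reporter. If those are fine and the guide's promoter is J23101, J23102 or J23104, try J23119, since LuxR plus AHL can partly repress those three. If both versions are weak, sequence the guide, check that its promoter is strong (J23119 is usual), and confirm that it pairs with the non-template strand. A guide nearer the start of lacZ is the fallback. Slightly slower growth is common with dCas9 and suggests that it is being induced.

The same carryover will matter for density triggering, when few doublings remain, so your eventual target may need a degradation tag.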